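Matching protein bands is meant to give engineered cells the same activity as natural ones. With the cystine transporter SLC7A11, the engineered cells tend to fall short, probably because other transporters compete for the partner that escorts it to the membrane.

In test-tube translation, laboratory-made transfer RNAs can lose their assigned codons to natural ones, whose chemical modifications probably help them compete. In both examples, performance appears to reflect success against a rival as well as the amount present.

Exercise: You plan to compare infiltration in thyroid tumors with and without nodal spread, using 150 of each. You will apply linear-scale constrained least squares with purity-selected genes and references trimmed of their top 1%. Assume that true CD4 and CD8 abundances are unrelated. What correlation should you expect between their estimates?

Solution: The two profiles resemble each other, so they are rivals for the same expression, much as transporters seek one partner and transfer RNAs one codon. The winner here is whichever better fits the genes dominating the squared error. You might get the expected zero, but extreme genes can make the correlation negative and suggest a false subset switch with spread.

Such genes may be unremarkable in the references and enormous in tumors, which is why trimming leaves them behind. If r ≤ -0.3, neither interpret nor merge the estimates yet. Pick out each tumor's most expressed signature gene, remove the union from all 300 tumors and the references, and fit again. Keep going until r exceeds -0.3, and compare the groups using the final coefficients.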